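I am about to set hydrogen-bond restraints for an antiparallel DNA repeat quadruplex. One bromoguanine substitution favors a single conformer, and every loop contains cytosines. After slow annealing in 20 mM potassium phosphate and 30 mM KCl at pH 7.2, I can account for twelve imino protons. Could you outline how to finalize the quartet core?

Hold the restraints until you have acidic spectra. Cytosines paired over an outer quartet can gain and lose a proton at rates that obliterate its iminos, so four layers resemble three, even on cooling.

Adjust that same tube stepwise between pH 4.5 and 9.4, with several points below 6 and no fresh annealing. Verify constant conformer ratios from the aromatics, since new peak sets suggest refolding. At maximum imino intensity, calculate quartets as your conformer's Hoogsteen area divided by four one-proton areas. Precedent is limited, so confirm any recovered quartet through cyclic H1–H8 NOEs.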